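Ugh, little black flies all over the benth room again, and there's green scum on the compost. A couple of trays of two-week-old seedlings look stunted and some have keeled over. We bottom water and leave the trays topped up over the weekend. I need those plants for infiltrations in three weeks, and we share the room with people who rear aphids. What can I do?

That sounds like fungus gnats, and the standing water is the thing to fix today. Wet compost encourages the algae, the root-feeding larvae and damping off, which may also be killing your seedlings. Empty the trays, let the surface dry between waterings, and pour off whatever remains after 20 to 30 minutes. For weekends, water well and drain on Friday, or ask someone to check.

Resow today too, in fresh compost and clean pots, preferably in another room. Those plants will be small in three weeks but usable a week or so later. Your healthy two-week-olds are the best chance for the original date, so separate them, bin the badly affected trays and ask around for spares.

To see what is doing the damage, lay raw potato slices on the compost for two days. Clear larvae with black heads underneath are fungus gnats. Pinched, water-soaked stem bases indicate damping off, and you may have both. Those seedlings won't recover. Stout flies with short antennae and pale wing spots are shore flies, which mainly eat algae and decline as things dry out.

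For gnats, drench with Steinernema feltiae nematodes, usually about half a million per square metre, and repeat in one to two weeks, keeping the compost just moist. A Bti drench at the label rate, weekly for three weeks, is a good alternative. Treat all the pots you can, put yellow sticky traps at compost level, and scrub the algae off trays and shelves. Adults will linger for a couple of weeks, so judge progress by weekly trap counts.

Neither drench should harm the aphids, but tell their keepers first, particularly as yellow traps catch winged ones. Avoid insecticide sprays, foggers and systemic drenches, which could wipe out their colonies.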